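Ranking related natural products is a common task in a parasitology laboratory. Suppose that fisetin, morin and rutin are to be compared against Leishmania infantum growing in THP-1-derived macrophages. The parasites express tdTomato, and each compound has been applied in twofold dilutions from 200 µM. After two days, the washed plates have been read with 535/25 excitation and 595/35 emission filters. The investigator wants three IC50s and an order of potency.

The potencies of fisetin and morin must come from microscopy. At tens of micromolar, these flavonol aglycones can give macrophage cultures a red background that persists through washing and blank subtraction, making them appear weaker than they are.

Prepare identically infected and treated chamber slides. Fix them, stain with Giemsa, and examine 200–500 macrophages per culture under oil immersion. The infection index is the percentage infected multiplied by the mean amastigotes per infected cell. Fit inhibition, 100 × (1 − treated index/vehicle index), against concentration by nonlinear regression.

Rutin, a glycoside, is less likely to interfere, but thresholds are poorly established and need checking locally. For all three compounds, read washed, uninfected macrophages at each dose. Reject fluorescence wherever their background exceeds vehicle variation or infected wells brighten with dose. The remaining background-corrected readings support an IC50 only if they bracket 50% inhibition.

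Finally, verify the reporter by comparing both readouts for miltefosine, and measure host toxicity over the same exposure. A CC50/IC50 ratio around 1 or lower suggests that host damage may explain the activity.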